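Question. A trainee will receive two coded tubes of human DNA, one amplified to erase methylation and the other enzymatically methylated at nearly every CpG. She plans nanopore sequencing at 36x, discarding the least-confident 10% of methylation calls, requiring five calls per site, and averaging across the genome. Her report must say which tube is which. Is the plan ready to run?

Model answer. A fixed quality requirement decides which observations count, and such rules can remove one class of real cases. In mass spectrometry, an intensity cutoff can keep a compound's main ion yet erase the faint companions needed to assign its mass. Here the filter can cost about 10% of CpG-island sites despite ample depth, apparently mostly unmethylated ones, probably because they are persistently hard to call. A survey of islands would therefore need dropout counted by context.

To mislead, however, selection must move the result far enough to change the decision. Within each tube, nearly all sites have the same state. Whichever survive, one average will be very low and the other very high. Sites may well be lost, but their loss cannot reverse that order. She should run the plan as written and identify the tube with the higher average as the methylated one.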